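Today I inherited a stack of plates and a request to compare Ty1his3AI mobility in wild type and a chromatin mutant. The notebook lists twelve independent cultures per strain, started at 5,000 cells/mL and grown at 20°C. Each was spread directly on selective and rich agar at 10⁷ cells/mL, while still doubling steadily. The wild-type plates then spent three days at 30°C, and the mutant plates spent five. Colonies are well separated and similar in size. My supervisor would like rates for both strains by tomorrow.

The two extra days at 30°C catch my eye, so I should work out whether they could matter.

His+ frequency slips when marked and unmarked cells keep growing together before selection. More doublings of regrowth mean more loss, and a culture left until early stationary phase may give an apparent rate only about a sixth of its mid-exponential value. Two extra days in liquid would have made me ask for a repeat.

Here the extra time came after plating. Both strains went straight onto agar during exponential growth, at the same density. From then on, each His+ founder had its own spot, and further divisions only enlarged its colony. I can analyze these plates normally.

1. I will count every selective plate, keeping zeros and jackpots, and count the matching rich plates.
2. I will correct for dilution and plated volume, then divide His+ counts by viable counts to get each culture's frequency.
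3. I will record doublings as g = log2(final viable density / initial viable density). The notebook values give about eleven for both strains.
4. I will fit each strain's selective counts with our usual maximum-likelihood fluctuation estimator, allowing for the fraction plated. Dividing the estimated events per culture by viable cells per culture gives the rate.
5. I will report both estimates, their confidence intervals, and their ratio. As always with this reporter, I will label them apparent rates and state the harvest phase and doublings, since the estimator assumes equal fitness.

The longer incubation simply let the mutant's colonies reach a countable size. It calls for no adjustment, and I can start counting now.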